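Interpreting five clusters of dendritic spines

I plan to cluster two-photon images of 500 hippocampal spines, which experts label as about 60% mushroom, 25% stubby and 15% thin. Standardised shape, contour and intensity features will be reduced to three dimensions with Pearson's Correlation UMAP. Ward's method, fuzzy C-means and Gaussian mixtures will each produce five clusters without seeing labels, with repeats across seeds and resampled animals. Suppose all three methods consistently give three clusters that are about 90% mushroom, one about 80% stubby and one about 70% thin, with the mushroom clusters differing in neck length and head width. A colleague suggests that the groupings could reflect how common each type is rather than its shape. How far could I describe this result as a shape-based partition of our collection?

Your colleague has a reasonable point about how clusters get allocated. Ward's method and fuzzy C-means tend to divide heavily populated regions, and UMAP is also sensitive to sampling density. With roughly 300 mushroom, 125 stubby and 75 thin spines, a three-to-one-to-one split could partly reflect abundance. Agreement between methods does not exclude that, since they share an embedding and were all asked for five groups.

Abundance cannot, however, explain which spines end up together. If membership were unrelated to shape, every cluster would be about 60% mushroom, 25% stubby and 15% thin. Instead, you have stubby spines enriched from 25% to 80%, thin spines from 15% to 70%, and mushrooms from 60% to 90%, without the algorithms seeing labels. Those enrichments are far beyond chance for groups averaging 100 spines, and they survive resampling animals.

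The intensity features could also introduce differences in imaging depth or labelling brightness. To account for your result, those differences would have to track the expert classes, neck length and head width consistently across animals. That is unlikely, and fluorescence itself partly reflects spine volume. The differences among mushroom clusters are not independent validation, because related features went into the clustering, but they do describe how that region was divided.

You can therefore describe this as a reproducible, shape-based partition of your collection that broadly recovers the expert classes and subdivides mushroom spines by neck length and head width. Report the class proportions alongside each cluster's composition, and say that five clusters were specified in advance. The result does not establish five natural types or three discrete mushroom subtypes, since a continuum can also be divided reproducibly. Abundance may influence where the boundaries fall, but the groups they enclose differ in shape.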